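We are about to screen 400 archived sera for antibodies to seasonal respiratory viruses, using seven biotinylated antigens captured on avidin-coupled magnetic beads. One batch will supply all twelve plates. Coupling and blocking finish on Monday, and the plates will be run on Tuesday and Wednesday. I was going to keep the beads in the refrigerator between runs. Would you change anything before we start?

Your last plate runs just two days after coupling, so refrigeration is appropriate. Avidin-captured antigens can drift upward or downward over weeks at 4°C, and a batch needed for months should be frozen immediately in single-use tubes at −80°C. Your schedule is far inside the rough one-month allowance for refrigerated beads, and freezing would only add work. Keep them dark in storage buffer, resuspend and pool what you need each morning, and put freshly thawed control serum on every plate as usual.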